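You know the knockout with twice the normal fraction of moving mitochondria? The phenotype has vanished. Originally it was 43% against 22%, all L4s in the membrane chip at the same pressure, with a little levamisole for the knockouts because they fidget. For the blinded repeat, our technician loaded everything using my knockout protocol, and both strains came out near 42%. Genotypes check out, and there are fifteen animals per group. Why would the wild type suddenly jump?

Most likely the wild type jumped because it got levamisole for the first time. In L4 touch neurons, the drug can roughly double the moving fraction, even in the same chip at the same pressure. Originally only the knockouts were drugged, whereas your technician drugged both. Every treated group is at 42 to 43%, and the only untreated one is at 22%, so the original phenotype was probably a drug effect.

The effect may vary with dose and neuron, so run both genotypes with and without your levamisole dose, interleaved at the same pressure and time after loading. Use about fifteen L4s per group over three days, and score blind. Use separate chips and tubing for drug-free animals to avoid carryover. There are three informative outcomes:

1. If both are near 22% without drug and 42% with it, levamisole explains the phenotype.
2. If only the knockout stays high without drug, the phenotype is real and levamisole masks it by raising the wild type.
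3. If untreated wild type stays high, look for contaminated buffer or a loading difference, and have both of you load from the same plate with fresh solutions.

To manage the fidgeting without drug, allow a few minutes of settling, raise the pressure slightly for both strains if necessary, and register the movies before scoring. Set your exclusion rule beforehand, since body movement can masquerade as transport.

Hold off on the twofold claim for now. The fidgeting itself may be a real phenotype, and deserves a quick locomotion assay.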